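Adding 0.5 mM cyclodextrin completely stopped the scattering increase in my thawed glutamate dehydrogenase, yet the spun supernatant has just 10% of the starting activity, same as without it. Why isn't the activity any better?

Most likely the enzyme still precipitates, and the cyclodextrin only stops the aggregates from growing. The damage happens before you start recording, and scattering mainly reports the largest particles, so the trace can be flat with nearly all the protein insoluble.

I would consider these causes, in order:

1. The protein is missing from the supernatant. Low doses of cyclodextrin help some proteins, but preventing precipitation can take far more than flattening the trace. If yours is hydroxypropyl-β-cyclodextrin, test a series up to about 100 mM, with unfrozen controls because high doses can destabilise proteins. Or add 250 to 500 mM sucrose or trehalose, or 10 to 20% glycerol, before freezing. If you use sodium phosphate, switch to potassium phosphate or HEPES, because it can fall by up to about three pH units as it freezes. Dilute enzyme can also stick to tubes, so freeze at 1 mg/mL or more and use low-binding tubes.

2. The enzyme is soluble but inactive. Activity needs correctly folded, assembled enzyme, usually a hexamer for glutamate dehydrogenase. Freezing can dissociate or partly unfold it, and cyclodextrin can mask the exposed hydrophobic patches without restoring the structure. Use the same sugars or glycerol and buffer change.

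3. The assay is understating recovery. This is less likely, but compare with an unfrozen sample carried through the same spin and dilutions, with and without cyclodextrin. If those are low too, make fresh cofactor and substrate and dilute the enzyme just before assaying.

The quickest test is to measure protein in the supernatant against the unfrozen control. About 10% of the protein with normal specific activity means physical loss. Nearly full protein with 10% activity means inactive enzyme that escaped the spin, and SEC can then show whether it is subunits, small aggregates or damaged hexamer.

Next time, compare sugar alone with sugar plus cyclodextrin, snap-freeze small aliquots and thaw them quickly. Choose additives and doses by the protein and activity left after spinning, since scattering can rank them differently. If that still disappoints, avoid ice altogether by storing in 50% glycerol at −20 °C or as an ammonium sulfate suspension at 4 °C.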